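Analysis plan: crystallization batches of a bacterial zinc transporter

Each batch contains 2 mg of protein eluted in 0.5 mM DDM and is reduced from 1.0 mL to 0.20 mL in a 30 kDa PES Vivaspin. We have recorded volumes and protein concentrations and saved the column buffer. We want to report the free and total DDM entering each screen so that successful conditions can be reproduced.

Free DDM will be estimated with an empirical factor matched to the device and starting concentration. Micelle mass and nominal cutoff are inadequate guides: dilute DDM accumulates partially over 30 kDa PES and 50 kDa cellulose, yet passes through 50 kDa PES.

We will apply final = initial × [1 + cf × (n − 1)], where n is the fold concentration. A provisional cf of 0.6 gives 1.7 mM, or 0.34 µmol. Because this factor has limited support, we will concentrate buffer identically, check that detergent in the feed equals that in retentate plus filtrate, and derive cf = (final − initial) / [(n − 1) × initial].

Bound detergent will be added separately and will probably dominate. At 1 g per gram of protein it contributes about 20 mM, and it is usually below twice that.

Since abundant protein may increase retention, reported totals will come from proton NMR of each batch. We will compare the 5.34 ppm signal with 1 mM DSS per proton, correcting for dilution.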